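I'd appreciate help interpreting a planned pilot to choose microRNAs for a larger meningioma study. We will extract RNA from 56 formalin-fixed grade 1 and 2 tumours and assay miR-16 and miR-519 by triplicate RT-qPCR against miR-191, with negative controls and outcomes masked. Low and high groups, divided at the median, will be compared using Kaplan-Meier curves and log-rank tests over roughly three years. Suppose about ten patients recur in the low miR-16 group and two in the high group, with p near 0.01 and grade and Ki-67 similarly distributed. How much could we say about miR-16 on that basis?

The measured quantity is miR-16 relative to miR-191, so the first question is whether the reference cancels only technical variation. Fixation and storage should affect two short RNAs broadly alike. Biological variation would not cancel, and high miR-191 in recurring tumours could masquerade as low miR-16. That would require a shift comparable to the separation between groups, which nothing here suggests. Raw Cq values and a second reference would check it.

Blood content also would not cancel, because red cells are rich in miR-16. However, blood would need to supply much of the signal and also track recurrence. In cellular tumour sections without extensive haemorrhage, it is more likely to add scatter than to create this association.

Ten recurrences among 28 patients against two among 28 is roughly 36% against 7%. The median split avoids an optimised cutoff, and allowing for two microRNAs leaves p near 0.02. Similar grade and Ki-67 distributions make those unlikely explanations.

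The result would support saying that lower normalised miR-16 is associated with earlier recurrence and merits inclusion in the larger study. With only twelve events, the roughly fivefold difference is imprecise and may shrink. Independent prognostic value, particularly after accounting for extent of resection, and any causal role would remain to be established.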